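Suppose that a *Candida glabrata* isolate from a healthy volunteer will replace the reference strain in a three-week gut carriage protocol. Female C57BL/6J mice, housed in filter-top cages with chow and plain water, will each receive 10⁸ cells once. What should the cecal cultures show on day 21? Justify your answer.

Model answer. Any forecast would transfer one organism's success in an intact community to another organism in another place. Such success can vary with both. Assuming that this isolate will persist among the gut bacteria could lead us to blame real clearance on poor gavage, while expecting abundant growth could make real carriage look like failure.

Sparse colonies and blank plates are both plausible. The reference background can remain at about 10³ CFU/g for three weeks without antibiotics, but that finding is confined to one facility. Elsewhere it can disappear in 2–6 days, for reasons unknown, and this isolate may differ again.

It needs its own untreated pilot across several cages. Follow stool counts, then plate the cecum, using multiple undiluted plates: with 50 mg in 1 mL, 10³ CFU/g yields just five colonies per 0.1 mL. Accept carriage if most mice plateau and are still positive on day 21, with saline controls negative.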